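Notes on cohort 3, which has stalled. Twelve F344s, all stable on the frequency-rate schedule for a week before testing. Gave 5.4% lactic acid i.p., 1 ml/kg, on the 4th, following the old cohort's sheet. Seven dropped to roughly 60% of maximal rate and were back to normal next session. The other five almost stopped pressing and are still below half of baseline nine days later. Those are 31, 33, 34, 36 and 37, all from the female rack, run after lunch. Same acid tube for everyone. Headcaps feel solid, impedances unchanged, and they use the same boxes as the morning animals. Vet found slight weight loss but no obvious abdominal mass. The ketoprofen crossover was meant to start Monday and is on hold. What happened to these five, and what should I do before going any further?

Most likely 5.4% was too strong for these females. Female F344s can need only about a third of the male concentration, even with similar baselines, and 5.4% can suppress their responding for two weeks or more while males recover. The mechanism is unknown, but nine days of depression with weight loss could mean chemical peritonitis or visceral injury, which palpation can easily miss. Solid headcaps, unchanged impedances and shared boxes make hardware unlikely.

Evidence for this sex difference is limited and mixed, and here sex, rack and session time are confounded, so check it in the pilot below. They could also have received too much volume or misplaced injections that afternoon.

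1. Get the vet back today with the concentration and time course, and ask about peritonitis, adhesions and ileus. Pause their sessions, track weight, intake, feces and posture daily, and agree on analgesia and endpoints. Avoid NSAIDs until gut and kidney injury have been considered. Report it as an unexpected adverse event.

2. Check the dosing records. A 170 g female should have received 0.17 ml, so using male weights could nearly double her dose. Ask whether the injector or needle changed after lunch.

3. Trace the 5.4% to its source, ask whether the old cohort was all male, and compare it with your approved protocol. Check the dilution and keep the tube for titration, since poorly mixed stock can give unequal doses.

4. Look for injury directly. Blood counts and ultrasound may help, but necropsy with histology on any rat reaching an endpoint is most informative. Diffuse inflammation points to the acid, while a focal lesion suggests needle injury. If the workup is clean, check that rack's water and lighting, then try a morning session.

5. Keep Monday on hold and leave these five out of the crossover. Once the vet clears the other seven and they hold their original baselines, calibrate each sex with fresh acid, a week between tests. Start replacement females at 0.56, then 1.0 and 1.8%, and don't give them 5.4%. Males may barely respond to 1.8% and need up to 5.4%. Use the lowest concentration in each sex giving a similar 30 to 50% drop in maximal rate with next-day recovery. Balance sexes across session times, and analyze them separately if concentrations differ.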